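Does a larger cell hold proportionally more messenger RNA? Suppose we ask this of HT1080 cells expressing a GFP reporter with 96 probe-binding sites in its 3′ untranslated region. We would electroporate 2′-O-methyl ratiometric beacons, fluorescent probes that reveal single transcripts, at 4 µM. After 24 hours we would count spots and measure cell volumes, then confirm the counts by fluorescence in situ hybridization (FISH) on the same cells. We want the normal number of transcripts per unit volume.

Start from what makes a spot. Let N be the normal transcript number, f the factor by which loading changes it, and d the fraction detected. Ignoring false spots,

beacon count = N × f × d(beacon)

FISH count = N × f × d(FISH).

Dividing one by the other cancels f. The two methods can therefore agree perfectly on an abnormal amount of RNA.

That matters here, because in this HT1080 reporter, 1.6–4.8 µM beacon raises mRNA and protein at 24 hours, increasingly with dose. At 0.4–0.8 µM, expression at 24 hours is not noticeably changed, so f is about 1, and detection is just as good. Still lower doses miss more transcripts.

Time then governs d. At 0.8 µM in these cells, beacons miss about a quarter of FISH spots at 5 hours and over half by 24 hours. Early imaging alone is no assured rescue for 4 µM, since its effect on early counts is unsettled.

Change both settings. Electroporate at 0.8 µM, count between 30 minutes and 5 hours, and report detected transcripts per unit volume.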